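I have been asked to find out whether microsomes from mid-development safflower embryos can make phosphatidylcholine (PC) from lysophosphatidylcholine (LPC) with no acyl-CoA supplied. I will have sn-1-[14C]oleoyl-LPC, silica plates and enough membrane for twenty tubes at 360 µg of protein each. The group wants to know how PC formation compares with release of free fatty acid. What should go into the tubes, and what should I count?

My instinct is to add plenty of substrate, but that could hide the transacylation I am looking for. Limited evidence says that a large excess can send most product label into free fatty acid, and nobody knows the threshold.

So I will first measure the membranes' own LPC and match it, expecting to use about 4 nmol per tube. I will incubate in 0.1 M phosphate, pH 7.2, at 30 °C for no more than 16 minutes, leaving some LPC unspent. Because the split is my question, I also need ten times the pool and a heated-membrane blank.

Diacylglycerol (DAG) needs its own band, as it can hold roughly a quarter of the product label. I will run the plate halfway in chloroform/methanol/acetic acid/water (90:15:10:3), dry it, and run it fully in heptane/diethyl ether/acetic acid (70:30:1). DAG probably derives from the new PC, so I will give both PC and PC plus DAG.

Residual acyl-CoA would leave the label mostly at sn-1. I will claim transacylation only if phospholipase A2 reveals substantial label at sn-2.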